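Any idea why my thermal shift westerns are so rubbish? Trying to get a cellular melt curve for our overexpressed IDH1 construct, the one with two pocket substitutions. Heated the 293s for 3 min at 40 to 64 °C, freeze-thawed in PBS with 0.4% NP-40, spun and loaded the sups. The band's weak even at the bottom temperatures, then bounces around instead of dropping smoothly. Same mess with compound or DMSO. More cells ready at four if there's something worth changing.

My best bet is that the substitutions destabilize IDH1, leaving little soluble protein, while pellet carryover causes the bouncing. Poor expression or uneven lysis comes next.

At four, compare unheated whole lysate, supernatant and pellet, alongside wild type if available. Mutant mostly in the pellet suggests misfolding, while a weak total means low expression or degradation. GAPDH in the pellet flags incomplete lysis.

Also rerun from 30 to 60 °C in case it melts early, using equal aliquots from one well-mixed suspension. Freeze-thaw three times, spin at 20,000 g for 20 minutes at 4 °C and take only the top half. Load equal volumes, since equalizing protein distorts the curve.

If it's barely soluble unheated, try expressing at 30 °C or using the single substitutions.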